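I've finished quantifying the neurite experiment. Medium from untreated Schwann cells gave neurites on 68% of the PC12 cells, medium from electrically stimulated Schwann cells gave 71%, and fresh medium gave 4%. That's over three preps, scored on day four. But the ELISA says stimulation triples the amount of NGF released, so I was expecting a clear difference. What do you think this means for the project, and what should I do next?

My best bet is that the neurite assay is saturated. Untreated Schwann cells may already release enough NGF to recruit nearly all the responsive PC12 cells, and about 70% is a plausible ceiling at day four. Tripling NGF would then change little, so the project's idea is still open.

Next I'd run both media neat and at 1:3, 1:10, 1:30 and 1:100, using retained aliquots of all three preps if you have them. Alongside, run recombinant NGF from about 0.1 to 100 ng/ml, keeping serum, coating and seeding density constant. Score blind on days two and four, and measure neurite length too, since it can keep rising after the percentage levels off. Check your absolute ELISA values first and extend the dilutions if needed to get well below 1 ng/ml.

The curves should tell you which way to go:

- If stimulated medium gives the same response at roughly threefold greater dilution, the ELISA and bioassay agree. Report relative potency from the dilution giving a half-maximal response, with each prep as a replicate.
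- If the curves overlap even where the response is falling, the extra NGF may have little activity. Many ELISAs also detect proNGF, so check its proportion with a specific assay or a western of concentrated medium.
- If both media plateau well below recombinant NGF, something in them may limit outgrowth. Spike in a saturating dose of NGF, and suspect inhibitors or nutrient depletion if the response stays low.

At a dilution giving a submaximal response, also compare an NGF-neutralising antibody with an isotype control. Schwann cells release other factors that promote neurites, so you need this to attribute any gain to NGF. Normalise the ELISA to viable Schwann cell number as well, to distinguish greater release per cell from more cells.

If a difference emerges, confirm it in primary dorsal root ganglion neurons, which would make a stronger case for relevance to nerve repair.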